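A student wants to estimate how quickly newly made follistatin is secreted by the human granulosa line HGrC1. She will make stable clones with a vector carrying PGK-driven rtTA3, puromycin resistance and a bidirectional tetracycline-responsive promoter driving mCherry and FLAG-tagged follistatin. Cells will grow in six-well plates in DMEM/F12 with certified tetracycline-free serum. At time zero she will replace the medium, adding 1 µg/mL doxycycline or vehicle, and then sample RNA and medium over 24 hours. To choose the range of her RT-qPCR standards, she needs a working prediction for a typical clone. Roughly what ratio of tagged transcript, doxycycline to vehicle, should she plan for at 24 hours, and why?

The ratio depends mostly on how quiet the promoter is in the vehicle wells. In an ordinary host, rtTA3 with tetracycline-free serum would give low background and induction of perhaps a hundredfold or more. Her doxycycline dose should be saturating, and 24 hours is ample for transcript to accumulate. Integration site will make some clones leaky, but would not usually erase induction. Endogenous follistatin will not compress the ratio either, since an assay for the tagged transcript excludes it.

The host's own engineering matters more. HGrC1 was immortalized with introduced genes, including telomerase, cyclin D1 and mutant CDK4, and my understanding is that the cell-cycle genes were placed under Tet-Off control. If so, the cells already make the tetracycline transactivator, tTA, which binds the same operators as rtTA3 but does so when doxycycline is absent.

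Follow that through both sets of wells. With vehicle, resident tTA would drive her new promoter, and certified serum would simply leave it fully active. With doxycycline, tTA would release the promoter while rtTA3 took over. Both conditions would then express tagged follistatin and mCherry, and the ratio would reflect the relative strength of two activators, which could fall on either side of one. Replacing the medium would remove accumulated protein, but time zero would not mark the start of synthesis, so the secretion curve would not give the delay she wants.

Plan for a ratio of about 1, within a few-fold either way, with standards covering abundant transcript in both conditions. I am moderately confident, because this rests on my understanding that HGrC1 carries Tet-Off machinery. The risk is that expression is already on before doxycycline, so she should test the parental cells for tTA transcript before making clones.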